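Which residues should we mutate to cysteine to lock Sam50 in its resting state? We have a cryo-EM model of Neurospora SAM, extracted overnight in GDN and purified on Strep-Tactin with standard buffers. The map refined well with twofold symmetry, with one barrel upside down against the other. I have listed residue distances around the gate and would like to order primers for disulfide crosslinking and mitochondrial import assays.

Hold the primer order, because your distances may not describe the resting state. Complexes in the outer membrane share an orientation, so an upside-down partner suggests an artificial contact. Its edge strands may be propping open the very gate you measured, and reprocessing cannot undo that.

Get a structure of the unpaired complex first. Supplement your cold extraction buffer with 200 mM arginine, bring it to pH 8.0 and suspend the membranes before adding 2% GDN. Maintain that arginine concentration through the washes and desthiobiotin elution. The sizing column can run in just 20 mM HEPES pH 8.0, 150 mM NaCl and 0.02% GDN. Don't count on rescuing your existing stock, since reversal is unproven.

Expect a partial shift toward monomers. Judge it against an untreated preparation on blue-native PAGE after concentration, check the subunits by SDS-PAGE, and inspect class averages for leftover pairs. Should arginine disappoint, shortlist alternatives by thermal unfolding and aggregation, and test them from extraction in the same way. Then choose cysteine positions from the single-copy model.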